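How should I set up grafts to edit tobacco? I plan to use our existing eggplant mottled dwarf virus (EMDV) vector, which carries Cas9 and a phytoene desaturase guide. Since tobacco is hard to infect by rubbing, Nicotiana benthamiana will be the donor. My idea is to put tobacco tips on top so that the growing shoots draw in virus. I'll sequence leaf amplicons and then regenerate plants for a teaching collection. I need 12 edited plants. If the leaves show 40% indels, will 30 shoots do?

Turn the graft over, and plan on at least 60 shoots.

With this guide delivered after healing, tobacco leaves get about three times more editing when tobacco is the rootstock. Nearly all grafts survive either way, so a healthy union won't warn you of a poor choice. Heavier infection of rootstocks is a likely reason, though leaf age could also explain it.

Wedge-graft N. benthamiana onto tobacco when both are six to eight weeks old. Heal for seven days at 27°C and 80% humidity in continuous light, then move to 25°C with 16-hour days. Working in insect-proof containment, rub sap from vector-infected N. benthamiana onto two scion leaves. Tobacco symptoms take about four weeks. Use young, symptomatic leaves for sequencing and culture.

Your shoot count falls short because the fraction of edited regenerants is only about half the leaf frequency. Leaves at 40% predict roughly 20% edited shoots, so 30 would give you about six. Start 60 or more, or 90 if you need complete knockouts, then genotype the first 20–30 and adjust to your own rate.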